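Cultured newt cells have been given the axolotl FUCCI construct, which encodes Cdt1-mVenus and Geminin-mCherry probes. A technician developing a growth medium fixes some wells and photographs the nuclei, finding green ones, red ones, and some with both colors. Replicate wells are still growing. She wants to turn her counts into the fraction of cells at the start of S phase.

Begin with what generates two colors. Geminin accumulates before Cdt1 disappears at G1/S. In axolotl cells, Cdt1 also returns at G2/M. Evidence from different labs is mixed, and newt is a new host, so first track live cells through an entire cycle.

If both overlaps occur, set aside mitoses by chromatin condensation. The remaining double-positive fraction is D = A + B, where A is the G1/S fraction and B is the G2/M fraction. Color supplies only the sum.

Now add EdU for a time T before fixation. Cells in A have not detectably replicated, so they stay negative. Cells in B stopped replicating about one G2 ago, so a small T leaves them negative too. Once T exceeds G2 plus M, they are positive.

Provided labeled daughters have not reached G1/S, the negative share of double positives is q = A/D. Therefore **A = Dq** and **B = D(1 − q)**.

A suitable T labels mitoses and most red-only nuclei while sparing green-only nuclei. Raise T for unlabeled mitoses, and lower it if many green-only nuclei are labeled.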